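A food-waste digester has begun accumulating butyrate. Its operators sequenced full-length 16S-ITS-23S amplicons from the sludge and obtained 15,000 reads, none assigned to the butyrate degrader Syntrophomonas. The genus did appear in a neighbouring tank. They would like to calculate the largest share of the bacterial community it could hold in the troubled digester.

Let the true share be p. To be counted, a template must be extracted, amplified, retained and correctly named. Call its success through these stages, relative to the community average, r. Each read then belongs to the genus with probability pr, so

P(zero in N reads) = (1 − pr)^N ≈ exp(−Npr).

Setting this to 0.05 gives the 95% ceiling, p ≈ 3/(Nr).

Assuming r = 1 yields 0.02%. But if r were 0.002, the ceiling would be 10%, and long amplicons can indeed miss genera that abundant. Neither N nor the neighbouring tank supplies r for this sludge's strains, so no ceiling follows.

Instead, assay the same DNA with different primers, using genus-specific and total bacterial qPCR with known positives and extraction blanks. A signal clearly above the blanks makes the zero a false negative. Otherwise, the ceiling is that assay's validated detection limit divided by total 16S copies. Until then, report "not detected, abundance unknown".

Laboratories differ in whether they see such losses, so measure r in your workflow using a known mixture of digester strains.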